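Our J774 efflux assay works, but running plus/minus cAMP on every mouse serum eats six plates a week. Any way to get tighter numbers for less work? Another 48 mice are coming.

Unless ABCA1 is your endpoint, drop the minus-cAMP wells for individual mice and report total efflux from stimulated cells. That is a standard measure of efflux capacity, and it is usually tighter because subtraction carries the error from both conditions. Do not call it ABCA1 efflux, though. With apoB-depleted mouse serum, the cAMP-dependent part may be only about a tenth of the total, which you can check in your existing paired data.

For the next 48, I would run three 96-well plates, with every mouse once on each, giving triplicates across plates.

- Use the inner 60 wells, shuffle sample positions and fill the rim with PBS to limit edge effects.
- Use the 12 spare wells for triplicates of medium alone and pooled serum, each with and without cAMP. Confirm induction with apoA-I in a few extra wells, since serum may barely respond.
- Start with about 50,000 cells per well and 2.8% apoB-depleted serum for four hours. Prepare samples in a deep-well block and transfer by multichannel.
- Calculate efflux from medium and cell signal in each well, subtract the matching blank and normalise to that plate's stimulated pool.

First rerun eight previous sera spanning your range to check that the signal and ranking survive the smaller format. If counts are too low, keep your current plates, where dropping the unstimulated wells still nearly halves the work.

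If ABCA1-dependent efflux is your main endpoint, you do need both conditions at least in triplicate for each mouse, so make the saving through the smaller format alone. Otherwise, freeze a spare aliquot per animal and run the paired comparison only on groups where ABCA1 matters, even if their totals match.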